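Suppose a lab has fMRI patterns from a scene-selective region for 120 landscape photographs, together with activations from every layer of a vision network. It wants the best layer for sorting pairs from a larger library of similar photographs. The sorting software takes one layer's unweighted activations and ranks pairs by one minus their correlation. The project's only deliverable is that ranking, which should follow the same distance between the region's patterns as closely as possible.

Each layer mixes features the region shares with others it lacks. Regression can discount the latter, while unweighted distances include them. Hence claims about a region's processing stage need both metrics, however well either replicates.

Here, however, the software fixes the distance as d = 1 − r, and success means matching ranks. It follows that the best layer maximizes Spearman(d_layer, d_region), which is ordinary representational similarity analysis. Regression would reward reweighting that the software never performs. Select with this one metric, score on held-out photographs, and bootstrap participants as usual.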